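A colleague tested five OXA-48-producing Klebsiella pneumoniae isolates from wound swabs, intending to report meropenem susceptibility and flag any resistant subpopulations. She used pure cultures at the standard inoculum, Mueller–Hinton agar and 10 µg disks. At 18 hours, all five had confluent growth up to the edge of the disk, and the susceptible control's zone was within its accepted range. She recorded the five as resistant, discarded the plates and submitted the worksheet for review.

Her reading is correct, and the worksheet can be signed off.

An overnight reading can mislead when an OXA-48-like producer leaves a clear zone and someone concludes that it contains no surviving subpopulation. Slow colonies may not be visible yet. Such a plate is undetermined until it has been incubated for 40 hours in total alongside a susceptible control.

Here, the lawns reached the disk. There is no zone in which late colonies could emerge, and no negative call that further growth could overturn. The bulk population already grows at the standard reading time, which is the time used for susceptibility categories. Another day in the incubator would have added nothing, so discarding the plates was reasonable. The in-range control supports the potency of the disks, and the cultures were pure and correctly diluted.

Report all five as meropenem resistant, with no inhibition zone at 18 hours. List OXA-48 production as a separate finding, and mark the subpopulation field as not applicable. The results can go out today.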